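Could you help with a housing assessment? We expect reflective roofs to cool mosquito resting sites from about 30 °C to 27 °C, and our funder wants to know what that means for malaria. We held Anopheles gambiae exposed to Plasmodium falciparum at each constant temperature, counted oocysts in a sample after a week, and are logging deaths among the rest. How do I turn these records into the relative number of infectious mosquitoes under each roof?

Your two temperatures lie on opposite sides of 28 °C, above which oocysts stop being a dependable sign of future infectiousness. At 27 °C, expect almost every mosquito with oocysts to develop gland sporozoites. At 30 °C, expect only around a seventh to do so. Cooling could thus remove a barrier to the parasite that your midgut counts cannot reveal.

Use the remaining mosquitoes to measure it. Dissect glands from 10–60 per temperature daily until prevalence levels off, favouring larger samples in the hot group. Development there should be about 90% complete by day 11, so a low, flat prevalence afterwards indicates failed infections.

Divide each plateau by that group's oocyst prevalence, O, to estimate conversion, C. Then calculate O × C × F(t), where F(t) is the share of successful infections finished by day t. Weight this by survival, sum over days, and compare the roofs with uncertainty intervals.

The one-seventh figure is only lightly supported, so your own estimate matters. Repeat under real indoor temperature cycles before judging the roofs, and remember that sporozoite presence does not measure transmission per bite.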